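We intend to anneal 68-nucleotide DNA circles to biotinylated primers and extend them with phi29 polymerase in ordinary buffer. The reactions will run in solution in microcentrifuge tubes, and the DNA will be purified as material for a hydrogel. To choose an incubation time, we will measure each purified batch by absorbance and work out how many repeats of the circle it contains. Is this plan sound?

Start with what the measurement adds up. If N circles are copied, with an average of r repeats recovered from each, and one repeat has mass m, the product mass is M = N × r × m. The total number of repeats is therefore M/m, neglecting the small amount of starting DNA.

A spot count follows a different relation, S = C × q, where C is the number of captured circles and q is the average number of spots scored per circle. Shape enters through q. On flat streptavidin-coated slides, ordinary buffer can give faint, spread products with several maxima, so q need not equal one. That is where 15% PEG 4000 is preferable to compaction oligonucleotides, since it can bring q close to one, subject to a no-PEG comparison and calibration on the slide in use.

Here the DNA is made in tubes and measured by mass. The expression for M contains no q, because no product is ever scored as a spot.

The plan is sound. Keep the ordinary buffer, remove free nucleotides before reading absorbance, and take the shortest incubation that supplies enough DNA.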